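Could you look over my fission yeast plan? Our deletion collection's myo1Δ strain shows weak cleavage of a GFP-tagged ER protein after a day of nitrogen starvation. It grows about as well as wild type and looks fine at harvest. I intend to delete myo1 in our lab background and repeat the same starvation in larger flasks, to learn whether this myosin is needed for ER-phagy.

Expect a sicker remake. Losing fission yeast's only type I myosin should impair growth, so your healthy copy may carry a suppressor. Spot it beside its parent and fresh knockouts at permissive and high temperatures, and plan from the fresh strains. This warning comes from budding yeast, so measure their viability early and late in starvation. If they die, bigger flasks cannot help, because death confounds cleavage. Instead, deplete Myo1 with an auxin-inducible degron, confirm its loss, and score an early step, such as receptor colocalization with Atg8, while cells remain alive.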